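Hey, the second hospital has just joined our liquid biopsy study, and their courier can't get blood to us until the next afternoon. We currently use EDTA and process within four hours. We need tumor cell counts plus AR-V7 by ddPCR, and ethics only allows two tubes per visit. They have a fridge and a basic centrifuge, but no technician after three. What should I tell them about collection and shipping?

Ask them for one preservative tube for counts and one fixative-free tube for AR-V7, both shipped as unspun whole blood. Fixatives keep cells countable overnight but compromise RNA recovery. Assuming you measure AR-V7 in enriched tumor cells, I'd send these instructions:

- Draw Monday to Thursday, before treatment and as late in the day as practical. A nurse can do everything, so the three o'clock cutoff doesn't matter.
- For AR-V7, fill an 8.5 mL ACD-A tube, invert gently eight times and refrigerate. Ship at 2 to 8 °C, with no contact with frozen packs.
- For counts, fill a 10 mL CellSave tube, invert eight times and keep at room temperature. Ship in a separate insulated box.
- Don't spin or freeze either tube. Record the draw time and volume, and use UN3373 packaging with a temperature logger in each box.

At your end, enrich the ACD-A tube on arrival, aiming for 24 hours from the draw with a provisional limit of 30, then lyse and store at −80 °C. CellSave allows 96 hours on CellSearch, but check recovery on any other platform, since fixation can change capture and staining.

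Before they enroll, spike healthy blood with 22Rv1 cells, which express AR-V7, at about 10 and 100 cells per tube. Compare four-hour EDTA against the real courier journey using at least three donors and unspiked controls. Include a reference transcript and total AR, so degraded or tumor-free samples aren't reported as true negatives.

If the RNA doesn't survive, replace ACD-A with PAXgene Blood RNA, which holds for three days at room temperature. It lyses the cells, so you would be measuring whole-blood AR-V7 and need a new cutoff.

Ideally, move both hospitals to the same tubes and processing window so that handling doesn't look like a site effect, and check whether your ethics approval specifies tube type or volume.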